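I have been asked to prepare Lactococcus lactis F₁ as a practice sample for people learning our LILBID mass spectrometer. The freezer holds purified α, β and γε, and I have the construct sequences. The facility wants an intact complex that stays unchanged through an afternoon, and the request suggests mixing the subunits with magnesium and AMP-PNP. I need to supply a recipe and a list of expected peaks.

I cannot choose the nucleotide just because it resists hydrolysis. Even when binding alone drives assembly, the third αβ pair seems fussy about what occupies the site. AMP-PNP could leave me with α₂β₂γε, nearly 30% too light, where ADP or ATPγS would give the whole ring. The evidence is narrow and reports disagree, so I must test the lactococcal enzyme itself.

My peak list comes first. I will calculate M(γε) + n[M(α) + M(β)] for n = 1, 2 and 3, tags included, add versions without ε, and divide each by charges one to five.

Then I need five mixtures of α, β and γε at 3:3:1, containing ATP, ADP, ATPγS, AMP-PNP or no nucleotide. Nucleotide and MgCl₂ will be 2 mM each, for an hour at 4 °C. Both stay in the ammonium acetate, since diluting them buys sharper peaks at the cost of dissociation.

Once gentle desorption shows n = 3 with ATP, I will fix the settings and identify each sample's heaviest complex. Only a nucleotide that reaches n = 3 goes into the recipe.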